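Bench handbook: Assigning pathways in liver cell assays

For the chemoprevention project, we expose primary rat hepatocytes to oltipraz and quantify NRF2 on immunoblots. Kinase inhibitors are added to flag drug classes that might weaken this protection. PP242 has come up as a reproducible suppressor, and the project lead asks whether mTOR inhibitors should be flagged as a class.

A blot records everything a compound does to the cell, including actions outside its advertised target. In HEK293T cells, PP242 can stop NRF2 accumulation that survives Torin1, rapamycin and starvation. That evidence is slim and other groups' results are mixed, so check hepatocytes as follows.

1. Challenge the result with Torin1, beginning at 250 nM. A class effect should appear with this chemically different active-site inhibitor. NRF2's fast turnover is no reason to assume it will.

2. Include vehicle, PP242, 20–100 nM rapamycin, and serum and amino acid withdrawal. Give each condition four hours with or without oltipraz at one oxygen level, so each has a comparable baseline.

3. Adjust Torin1 and PP242 until phospho-S6K, phospho-4E-BP1 and phospho-AKT Ser473 fall equally. Rapamycin alone cannot settle the matter because it leaves some mTOR outputs active.

4. Compare each loading-corrected oltipraz increment directly with vehicle's, since the question is whether the response shrinks.

5. Flag PP242 individually, as probably off-target, if it alone suppresses induction. Agreement with Torin1 makes a class effect plausible and worth confirming genetically.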